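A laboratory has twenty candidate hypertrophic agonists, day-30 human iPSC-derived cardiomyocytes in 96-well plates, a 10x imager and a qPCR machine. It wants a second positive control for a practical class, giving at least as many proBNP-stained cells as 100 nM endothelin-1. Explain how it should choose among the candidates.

Model answer: Screening by stain demands detectable peptide on top of signaling, and any such added demand can hide real activity. Likewise, tagging a protein's neighbors with biotin overlooks those that accept the tag poorly. In these cardiomyocytes, compounds that raise NPPA or NPPB mRNA two- to fivefold may well stain like vehicle.

That cannot change the choice, however, because a compound that stains poorly is useless as a staining control, whatever its transcripts do. Treat for 24 hours, with brefeldin A for the last three, and count cells with perinuclear proBNP alongside vehicle and endothelin-1 wells. Choose a candidate that reproducibly matches or exceeds endothelin-1.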